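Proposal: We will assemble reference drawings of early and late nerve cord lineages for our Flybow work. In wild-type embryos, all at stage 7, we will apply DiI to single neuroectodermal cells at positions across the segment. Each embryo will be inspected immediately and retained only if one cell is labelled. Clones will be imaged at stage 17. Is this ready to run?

Review: Dye spilling onto neighbours is dealt with by the immediate inspection. Marking at one early time might also seem risky, since precursors that mature later can escape a state-dependent label. Flybow apparently switches only after delamination, often after the first division, so it needs cohorts shocked at stages 5–8 and stage 11 and still omits many first-born cells.

That problem requires a mark that the cell must generate for itself. DiI is already in the membrane before delamination, and passes to the descendants however late the neuroblast emerges. Go ahead with stage 7 alone. Draw each clone in full, first-born neurons included, and use these drawings as your complete references.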